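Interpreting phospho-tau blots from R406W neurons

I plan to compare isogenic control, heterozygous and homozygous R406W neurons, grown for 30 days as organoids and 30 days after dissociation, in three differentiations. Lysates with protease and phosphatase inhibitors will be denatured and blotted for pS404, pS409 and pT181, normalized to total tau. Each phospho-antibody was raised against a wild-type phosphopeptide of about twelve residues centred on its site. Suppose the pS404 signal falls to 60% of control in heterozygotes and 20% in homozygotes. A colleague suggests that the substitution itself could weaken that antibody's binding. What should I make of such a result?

In the neuron, mutant tau presents kinases with tryptophan instead of arginine two residues from serine 404, so phosphorylation could really fall. During harvesting, phosphatases could strip the site, but inhibitors and denaturation make a fivefold, genotype-specific loss unlikely.

On the membrane, the unfolded molecule still carries that tryptophan, now near the centre of the sequence the antibody was raised against. Replacing a charged residue with a bulky aromatic one could easily weaken binding severalfold. If mutant tau gave 20% of the normal signal at unchanged phosphorylation, equal allele expression would yield exactly 60% in heterozygotes and 20% in homozygotes. A real loss confined to mutant molecules predicts the same numbers, so neither gene dosage nor total-tau normalization separates the explanations. The pS409 epitope also includes residue 406, making it no independent confirmation, while pT181 reports only on a distant site.

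The result therefore cannot be read as reduced S404 phosphorylation, and impaired binding may explain much or all of it. Deciding requires testing the antibodies against equal amounts of wild-type and R406W phosphopeptides under blot-like conditions, or measuring site occupancy by mass spectrometry with standards for both sequences.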